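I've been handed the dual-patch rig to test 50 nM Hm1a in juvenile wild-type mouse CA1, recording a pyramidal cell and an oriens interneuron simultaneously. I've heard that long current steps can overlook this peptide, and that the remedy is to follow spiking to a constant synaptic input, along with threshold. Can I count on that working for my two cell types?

Yes, across groups of cells. Hm1a raises synaptically evoked spiking and lowers threshold in both types, with inhibition intact, even when step rates barely shift. Patching two at once doesn't alter that.

Each partner needs its own Schaffer collateral intensity, though, chosen to give four to six spikes in ten shocks at 1 Hz. I'll run the two settings in separate blocks and reuse them exactly in the drug. Threshold will come from 10 ms rheobase pulses, at the 10 mV/ms crossing. I'll book time-matched vehicle pairs and compare both changes against theirs.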